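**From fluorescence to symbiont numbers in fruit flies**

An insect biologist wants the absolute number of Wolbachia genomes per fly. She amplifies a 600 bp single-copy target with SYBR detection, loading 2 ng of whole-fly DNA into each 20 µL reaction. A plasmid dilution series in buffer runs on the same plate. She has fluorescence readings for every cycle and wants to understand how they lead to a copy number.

Starting from N copies with fractional efficiency E, a well holds N(1 + E)^c copies after c cycles. A sample and a standard crossing the threshold together at cycle C hold equal product, so:

estimated N / true N = [(1 + E_sample)/(1 + E_standard)]^C.

Ordinary calibration assumes this ratio is one. However, long targets can amplify less efficiently when total DNA is scarce, as in her standards. A per-cycle factor just 10% higher in samples inflates counts about sevenfold over twenty cycles, however straight the calibration line.

She should therefore supply every well with non-target DNA lacking primer sites, at 0.05 ng/µL in the shared master mix.

The growth equation also supplies the check, because log10 fluorescence rises with slope log10(1 + E). Using raw readings, she can estimate baselines in LinRegPCR, fit four to six exponential cycles and calculate percent efficiency as 100 × (10^slope − 1). Flies and standards should agree, within 70–110%.

Carrier's mechanism is unproven and the evidence is narrow, so she should compare her own mix with and without it.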